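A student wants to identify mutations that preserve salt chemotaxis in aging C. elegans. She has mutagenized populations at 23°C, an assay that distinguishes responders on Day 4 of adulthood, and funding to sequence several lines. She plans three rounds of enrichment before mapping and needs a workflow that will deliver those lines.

**Which step puts her mapping at risk?**

Each line must descend from an aged, poorly fertile hermaphrodite. Without offspring, its mutation is lost.

**How should she improve recovery?**

She should give 25 µM FUdR between 48 and 72 hours after egg preparation, withdraw it, and mate Day 4 responders with young, unmutagenized males, repeating this each round. Males alone can yield fewer progeny.

**How many responders should she keep?**

The gain is poorly established, so she should base that number on viable broods from pulsed and untreated wild type, each mated and unmated.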